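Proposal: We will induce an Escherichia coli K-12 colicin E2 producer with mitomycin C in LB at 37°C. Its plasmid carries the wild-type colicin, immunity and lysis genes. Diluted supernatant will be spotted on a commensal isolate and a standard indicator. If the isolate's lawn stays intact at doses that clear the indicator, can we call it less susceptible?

Review: You rely on induction to put a protein outside the cell. Where there is no way out, a product accumulates unseen and its targets appear unaffected. That probably explains why inducing syringacin M, which has no known lysis gene, gives no suppression in Pseudomonas syringae mixtures, whereas drying and regrowth do.

Your operon, though, provides its own exit. The lysis protein is induced along with colicin E2 and releases it into the medium, as clearing of the indicator would confirm. The conclusion would be sound under these conditions, so induce and spot as proposed.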